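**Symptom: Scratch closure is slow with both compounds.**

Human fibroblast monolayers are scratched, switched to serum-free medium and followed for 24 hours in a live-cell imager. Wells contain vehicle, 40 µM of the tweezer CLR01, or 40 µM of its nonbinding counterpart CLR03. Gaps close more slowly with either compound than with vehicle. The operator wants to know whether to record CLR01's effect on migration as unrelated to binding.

CLR03 can injure serum-starved fibroblasts at concentrations where CLR01 leaves them viable, and injured monolayers close gaps slowly. Similar closure therefore does not establish a nonspecific effect.

Measure MTT activity and count nuclei across a dilution series of each compound under your imaging conditions. Trouble may begin above 16.7 µM CLR03, although that estimate is tentative. Repeat the scratches at equal doses where both retain at least 90% of vehicle viability, perhaps 15 µM. If CLR03 fails at 40 µM, judge that CLR01 dose against vehicle and leave its binding dependence open.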